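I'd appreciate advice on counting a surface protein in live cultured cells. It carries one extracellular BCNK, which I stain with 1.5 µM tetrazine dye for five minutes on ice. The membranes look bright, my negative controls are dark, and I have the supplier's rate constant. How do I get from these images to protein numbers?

Measure your labeled fraction first, because solution rates can mislead on cells. After a short burst, labeling crawls, often leaving only about 20% tagged. More time, heat or dye gains little, and more dye can hurt cells.

Add a cytoplasmic eGFP fusion. Find the per-molecule brightness B of eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at your imaging settings. Within one membrane mask, calculate N = mean photon counts / (pixel dwell time × B). Your protein count is N(eGFP) / 0.8. Results vary between labs, so check your own yield by dividing N(dye) by that count.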